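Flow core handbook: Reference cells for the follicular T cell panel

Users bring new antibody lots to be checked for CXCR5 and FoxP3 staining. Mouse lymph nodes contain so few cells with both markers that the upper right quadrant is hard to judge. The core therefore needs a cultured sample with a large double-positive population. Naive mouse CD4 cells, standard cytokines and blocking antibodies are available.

1. Coat flat-bottom 96-well plates with anti-CD3 and anti-CD28, each at 2 µg/mL, to activate the cells.
2. Seed 4×10⁴ naive cells per well in 200 µL complete RPMI. Keep this density, since it probably affects how much IL-2 accumulates.
3. Immediately add TGF-β, anti-IFN-γ and anti-IL-4, titrating from 5 ng/mL for the cytokine and 10 µg/mL per antibody. TGF-β switches on both markers, but gives almost no CXCR5 if added a day late.
4. **Add nothing else.** Combining Treg and Tfh recipes seems logical, but IL-2 supplements suppress CXCR5, and anti-IL-2 or IL-6 plus IL-21 deplete induced FoxP3. The IL-2 that the cells secrete allows both.
5. Set up separate wells without TGF-β, with IL-2, and with IL-6 plus IL-21, because these anchor the gates.
6. Harvest on day 3.5 without replating. Earlier samples mostly show FoxP3 alone.
7. Stain surface CXCR5 and intracellular FoxP3. About 40% or more should carry both. This figure rests on one laboratory's experience, so establish your own with a trusted antibody lot.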